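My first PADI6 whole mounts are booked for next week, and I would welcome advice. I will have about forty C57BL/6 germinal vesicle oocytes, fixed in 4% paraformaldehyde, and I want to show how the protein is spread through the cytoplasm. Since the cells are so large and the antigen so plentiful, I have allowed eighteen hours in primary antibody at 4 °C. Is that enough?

Cut the primary incubation to one hour at room temperature, starting straight after fixation, permeabilization, and washing. With this fixative, eighteen hours can leave lattice proteins like PADI6 showing a spurious bright rim around an empty center. A night in buffer beforehand does likewise, so collect and stain on the same day.

Not every lab sees this, so keep ten oocytes overnight before staining them identically. Compare mean cortical intensity divided by mean interior intensity, omitting the nucleus. Prompt staining should give about one, and an increase after waiting signals an artifact.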